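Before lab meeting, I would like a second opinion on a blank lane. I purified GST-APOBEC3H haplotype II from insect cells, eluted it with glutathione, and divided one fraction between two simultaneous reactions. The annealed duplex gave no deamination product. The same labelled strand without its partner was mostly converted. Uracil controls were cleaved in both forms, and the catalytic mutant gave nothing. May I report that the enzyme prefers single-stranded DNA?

GST-tagged APOBEC3H haplotype I from insect cells can lose its activity during elution, so a wholly inactive eluate calls for testing freshly washed beads. Your haplotype II fraction, however, converted the unpaired strand in the same run, which shows that it came off the resin working. Go ahead with the usual reading. Calculate product/(product + remaining substrate) for each lane after subtracting background, show the controls alongside, and report a preference for single-stranded DNA, with duplex deamination below detection under these conditions.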